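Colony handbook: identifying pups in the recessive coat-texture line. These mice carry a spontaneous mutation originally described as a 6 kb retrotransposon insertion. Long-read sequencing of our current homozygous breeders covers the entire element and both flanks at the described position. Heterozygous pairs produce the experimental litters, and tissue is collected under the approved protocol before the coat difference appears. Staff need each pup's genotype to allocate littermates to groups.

Use a standard three-primer PCR for this line, with two genomic primers flanking the element and one pointing outward from inside it.

This design is unsafe when an insertion is known only from an old description, because an animal can have the right phenotype without the listed lesion. The fly allele ebony e^1 is an example. Its homozygotes can retain a normal-sized band across the annotated exon 2 site, so even a third primer leaves them looking like heterozygotes. The confirmed deletion of about 500 bp in e^11 is a better target there. Results are mixed between laboratories, so check any newly received stock using known homozygotes. Our own breeders have been sequenced across the insertion, which settles the matter for this colony.

1. Design the primers from the colony's sequence, because it shows the actual junctions. Put the forward primer 200 bp before the insertion and the reverse primer 400 bp after it, in unique DNA.
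2. Place the third primer 150 bp inside the element, facing the forward primer. This gives a 350 bp junction product that separates easily from the normal 600 bp product.
3. Use an extension time suited to 600 bp, so that the reaction does not cross the whole element.
4. Include all three known genotypes and a water blank. Extract the controls in the same way as the pups, because the shorter product can dominate in crude preparations. Accept the run only if the heterozygote shows both bands and the blank shows neither.
5. Record 600 bp alone as wild type, 350 bp alone as homozygous, and both as heterozygous, since each chromosome supplies one product. Repeat empty lanes, which indicate a failed reaction.
6. Compare totals across litters with 1:2:1, because single litters vary widely by chance. Match calls to coats as the pups mature to catch labelling errors.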